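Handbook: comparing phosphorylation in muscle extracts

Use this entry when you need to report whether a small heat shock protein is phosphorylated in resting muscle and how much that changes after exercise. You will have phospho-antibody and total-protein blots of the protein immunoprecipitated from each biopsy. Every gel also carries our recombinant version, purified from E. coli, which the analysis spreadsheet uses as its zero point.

1. Test the recombinant reference before using the spreadsheet. Blot it untreated and obtain mass spectra searched for phosphoserine, phosphothreonine and phosphotyrosine. E. coli can add all three to a protein with no kinase domain. Subtracting that signal as zero would hide resting phosphorylation and distort the fold change.

2. Check every band, because the fastest form can also carry phosphate. Phosphopeptides or phosphatase-sensitive signal indicate real modification.

3. If you treat the reference with phosphatase, repeat both measurements afterwards. Phosphate can survive treatment, so leftover signal cannot simply be called nonspecific binding.

4. Use the reference as zero only if it tests clean. Otherwise, divide each biopsy's unsaturated phospho-signal by its total-protein signal and report exercised minus resting values. This difference needs no recombinant zero. Establish resting phosphorylation separately by looking for phosphopeptides in the muscle protein.

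5. Keep one reference batch for the whole project, and test each replacement, because purification conditions can change the background. Little is known about how often preparations are affected, and a clean one needs only the usual controls.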